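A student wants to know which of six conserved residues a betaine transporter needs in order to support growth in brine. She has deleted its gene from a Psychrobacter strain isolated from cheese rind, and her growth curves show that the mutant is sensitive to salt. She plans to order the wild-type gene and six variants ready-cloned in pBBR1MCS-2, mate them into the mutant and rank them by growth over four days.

**Question 1. What must she establish before placing the order?**

She must establish that her mutant can maintain the backbone. Conjugation only delivers DNA, and pBBR1MCS-2, although called a broad-host-range vector, can fail to replicate in Psychrobacter. In that event, all seven constructs would yield no true transconjugants under any mating conditions, and she would have nothing to rank. The evidence for failure is limited and laboratories disagree. The unmodified vector does work for complementation in at least one strain, so she has to check hers.

**Question 2. Which backbone should she start with?**

Unless something is already known to replicate in her strain, she should request a shuttle with a native Psychrobacter replicon, an E. coli origin, a usable marker and an origin of transfer. One example is pPS-BR, which can be delivered by triparental mating. A ColE1 vector is not a reliable alternative.

She can also build a shuttle by amplifying the replication gene, promoter and origin of a Psychrobacter plasmid and inserting them into pBBR1MCS-2 where they interrupt nothing. This addition can make the vector usable. The module should not be closely related to any plasmid her strain already carries, because the two may be incompatible.

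**Question 3. How does she show that the backbone is fit for ranking the variants?**

She first mates the empty shuttle into the deletion mutant, with plain pBBR1MCS-2 in parallel, and divides transconjugant counts by recipient counts. Colonies from the shuttle alone point to a replication barrier. If both fail, she tests the donors on a permissive host, then examines selection, restriction and other replicons.

Next, she purifies transconjugants and recovers intact plasmid. She grows them without antibiotic for four days, plates them without selection and patches colonies onto selective agar. Retention equals resistant colonies divided by colonies tested. Poor retention could make a functional transporter look weak. Only when a backbone passes should she order all seven genes in it.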